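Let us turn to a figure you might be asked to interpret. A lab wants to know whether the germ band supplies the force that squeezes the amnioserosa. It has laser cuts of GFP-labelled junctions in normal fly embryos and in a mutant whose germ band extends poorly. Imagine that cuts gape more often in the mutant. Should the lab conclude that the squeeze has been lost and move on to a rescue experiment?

Nuclei in this tissue often lie underneath junctions, because the cells are flat and overlap their neighbours. You can aim perfectly at a green line and still burn a nucleus you never saw. Those hits are associated with outward movement, whereas most cuts here move inward. So if the mutation changes how often nuclei sit under junctions, you could get this figure with no change in force.

What should you do before the rescue? Put a red histone marker into both genotypes. Just before you fire, focus down through the nuclei and find a stretch of junction with none beneath it, whichever cell they belong to. Look again afterwards, and have someone who has not seen the movement score the damage. Then compare genotypes using the cuts that spared nuclei, and show the hits separately.

Remember that this link is a correlation in one tissue, and we do not know its mechanism. Test it by aiming over some nuclei on purpose. If the mutant still gapes more with its nuclei intact, you have a mechanical difference worth pursuing.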